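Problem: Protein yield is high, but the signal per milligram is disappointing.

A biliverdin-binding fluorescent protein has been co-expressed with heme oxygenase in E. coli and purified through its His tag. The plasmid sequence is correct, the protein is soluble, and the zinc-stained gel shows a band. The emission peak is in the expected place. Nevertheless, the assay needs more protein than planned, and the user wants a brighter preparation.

Likely cause: Many chains may lack chromophore. Heavy expression probably overwhelms biliverdin production, even with the oxygenase on the same plasmid. A zinc signal cannot reveal the loaded proportion, and literature stoichiometries may reflect culture conditions.

Diagnosis: Acquire denaturing intact-protein LC-MS data covering the elution of both unmodified (apo) and +583 Da (holo) chains. Deconvolute and estimate occupancy as holo/(apo + holo). This assumes similar ionization and requires covalent attachment.

Main remedy: Repeat the expression with tenfold less inducer beside the usual dose, and compare occupancy as well as yield. For smURFP, this can turn a mostly empty preparation into a mostly filled one. Support is limited, so titrate your own system.

Finishing step: Shake the weakly induced protein at 40 µM with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C, then repurify on nickel. Look for a smaller apo peak and more chromophore absorbance per milligram. Added pigment may not help variants that cannot attach it, such as monomeric smURFP.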